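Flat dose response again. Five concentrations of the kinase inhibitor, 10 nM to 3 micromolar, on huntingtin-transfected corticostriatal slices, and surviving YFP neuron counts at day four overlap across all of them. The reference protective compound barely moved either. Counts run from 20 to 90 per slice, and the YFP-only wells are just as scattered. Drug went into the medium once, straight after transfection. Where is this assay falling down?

Most likely at transfection, since the YFP-only scatter suggests uneven starting counts are swamping any protection. With the reference also flat, you can't judge the inhibitor yet.

1. Count the same striatal region on days one and four, and analyze the fraction surviving. If you transfect biolistically, use one fresh bullet batch at fixed pressure and distance.
2. Check that mutant huntingtin actually kills. Aim for about 50% loss relative to YFP alone, extending to days five to seven or checking coexpression if it falls short.
3. Exposure may be fading, so replace the drug and medium at 48 hours.

Next, run only YFP alone, huntingtin with vehicle and huntingtin with fresh reference, using about twelve slices each, balanced across animals and counted blind. Retry the inhibitor once those separate.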